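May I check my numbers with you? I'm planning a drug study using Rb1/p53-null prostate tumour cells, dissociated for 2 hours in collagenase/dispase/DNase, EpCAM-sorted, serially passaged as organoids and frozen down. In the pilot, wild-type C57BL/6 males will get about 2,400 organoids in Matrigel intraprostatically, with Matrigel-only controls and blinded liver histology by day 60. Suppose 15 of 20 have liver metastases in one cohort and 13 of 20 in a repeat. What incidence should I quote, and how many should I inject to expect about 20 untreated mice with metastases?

Your two cohorts give 75% and 65%, a difference of only two mice and well within sampling variation, so pooling them is reasonable. That gives 28 of 40, with a 95% confidence interval of roughly 55% to 82%.

What matters for planning is whether the drug study will use the same material as the pilot. The long digestion, sorting, passaging and freezing could all select for particular cells, but they happen before the pilot, so their effects are already included in your incidence. Further drift could matter if you expanded the line for many more passages. It would need to pull incidence down to about 55% to cost you four or five metastatic mice, which seems unlikely with the same frozen bank and a similar passage number.

Rejection is also worth considering in immunocompetent hosts, particularly if the line came from a mixed background. However, liver metastases in most animals across two cohorts would show that it grows and spreads well enough in these recipients, and any partial rejection is already counted in the rate.

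I would quote 70% incidence of histologically detected liver metastasis by day 60 (28/40, 95% CI about 55% to 82%). To expect about 20 untreated mice with metastases, inject 29 for the untreated arm, since 20 divided by 0.70 is 28.6. That is an average, and the actual count will commonly fall two or three either side. If you need at least 20, injecting 33 gives you about a 90% chance, provided the true rate is 70%. Add an allowance for any surgical losses excluded from the pilot denominators, and keep the organoid dose, endpoint and sectioning scheme the same.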